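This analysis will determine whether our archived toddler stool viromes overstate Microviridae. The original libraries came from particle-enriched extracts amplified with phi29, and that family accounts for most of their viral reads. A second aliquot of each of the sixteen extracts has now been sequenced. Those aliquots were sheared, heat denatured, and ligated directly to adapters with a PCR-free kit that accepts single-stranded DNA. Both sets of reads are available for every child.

A second workflow fails as a check when it shares the first one's preference for single-stranded DNA. That concern arises when tagged reverse transcription feeds directly into PCR, which can leave Microviridae as dominant as phi29 does. Our comparison libraries involve no tagged priming or preamplification, and their ligation chemistry admits both genome types. We will therefore use them as the reference in an ordinary paired analysis.

Reads will be mapped to the pooled assemblies plus a gut virus catalog. For each child, we will subtract the Microviridae fraction of viral reads in the reference library from that in the phi29 library, and report the median difference with a confidence interval. We will also tabulate families and genome types, with and without Microviridae and Caudoviricetes.

A consistent excess after phi29 will be read as amplification bias, and close agreement as support for the archived profiles. Because laboratories report mixed recovery with virome preparations, the analyst should verify the kit on a known mixture of single- and double-stranded DNA as routine quality control.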